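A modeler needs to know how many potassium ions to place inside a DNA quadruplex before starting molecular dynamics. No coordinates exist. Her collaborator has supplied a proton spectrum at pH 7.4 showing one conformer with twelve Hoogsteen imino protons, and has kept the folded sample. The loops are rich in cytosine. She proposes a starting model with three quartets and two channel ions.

With one potassium between adjacent quartets, n quartets provide n − 1 internal sites.

Each quartet has four imino protons. If a resolved proton contributes average area a, the conformer's total Hoogsteen area should be A = 4na.

That equality assumes every proton is visible. A loop C•C pair stacked on a quartet can gain and lose a proton near neutral pH, shifting the frequencies of the iminos beneath it. When switching takes microseconds to milliseconds, all four can broaden beyond detection. With h quartets hidden,

A/(4a) = n − h.

Twelve protons therefore fit either three quartets with two ions or four quartets with three ions.

Finding n requires conditions where h is zero. Cooling may fail to reach slow exchange, but acid favors the protonated state. Titrate the existing sample, without reannealing, through pH 7.2, 6.5, 5.8, 5.0 and 4.5 at 25 °C. Take the spectrum where A/a is greatest:

Internal sites = A/(4a) − 1.

This transfers to pH 7.4 only if the aromatic fingerprint and conformer ratios persist. The mechanism rests on narrow evidence, so confirm the quartets through cyclic H1–H8 NOEs before building the model.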